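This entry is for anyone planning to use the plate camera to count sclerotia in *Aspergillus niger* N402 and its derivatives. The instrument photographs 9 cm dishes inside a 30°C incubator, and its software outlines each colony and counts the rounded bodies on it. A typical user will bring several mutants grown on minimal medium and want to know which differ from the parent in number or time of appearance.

1. Pour malt extract agar containing 1% (v/v) Triton X-100 for the imaging run. N402 then forms sclerotia on every side of its colonies. On plain agar the camera may record zero for every strain, concealing real defects.
2. Do not substitute your minimal medium. Experience at the bench is that Triton does not work in minimal or complete media.
3. Spread 25–100 conidia per dish, at similar density for all strains, so that separate colonies can be outlined.
4. Load N402 on the same agar batch each time, because induction varies between experiments. Include detergent-free dishes for ordinary growth measurements.
5. Keep lighting consistent and image through day 14 to catch late formation. Confirm the counted objects under a stereomicroscope on days 6 and 14.
6. Export colony size with each count. A low count could reflect detergent sensitivity, so accept a zero only when the mutant grew adequately and N402 responded.
7. Compare mutant with parent within each of about three independent runs, and label the output as Triton-induced sclerotia per colony.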